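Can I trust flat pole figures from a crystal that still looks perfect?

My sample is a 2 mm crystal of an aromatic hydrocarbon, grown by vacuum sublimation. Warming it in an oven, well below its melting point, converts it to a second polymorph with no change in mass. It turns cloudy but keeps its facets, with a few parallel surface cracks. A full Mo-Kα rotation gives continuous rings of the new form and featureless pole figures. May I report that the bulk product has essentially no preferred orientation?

Base your conclusion on the full-rotation pole figures, after the usual background and absorption corrections. If they remain flat for several independent reflections, report the bulk product as essentially randomly oriented.

The case that calls for more caution is a crystal that releases water as it transforms. Millimetre pieces of gypsum, for instance, apparently hold that water inside, where it dissolves the parent and deposits a random product. Their rings conceal an oriented reaction that survives where water escapes. One then has to heat micrometre grains and examine them individually by electron diffraction.

Your crystal is a sublimed hydrocarbon changing from one polymorph to another. It contains no water of crystallization or growth solvent to trap, so that explanation does not apply and gives you no reason to start grinding or book a TEM.

The facets do not contradict your data, because a crystal's outline can survive its replacement by many small crystallites. Parallel cracks may simply follow the parent's cleavage. Give the crystal dimensions, heating conditions and indexed reflections, and go ahead with your statement.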